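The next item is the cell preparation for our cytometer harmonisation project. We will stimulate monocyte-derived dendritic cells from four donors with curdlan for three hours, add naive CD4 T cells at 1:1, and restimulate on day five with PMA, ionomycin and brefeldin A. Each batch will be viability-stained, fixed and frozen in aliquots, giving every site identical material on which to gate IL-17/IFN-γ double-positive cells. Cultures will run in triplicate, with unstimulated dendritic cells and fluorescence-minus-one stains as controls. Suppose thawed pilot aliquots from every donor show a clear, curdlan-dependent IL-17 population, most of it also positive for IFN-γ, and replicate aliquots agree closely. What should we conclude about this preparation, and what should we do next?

We need material that gives every site the same recognisable double-positive population, and the pilot speaks directly to that. The biology is a little surprising, since human naive CD4 cells do not readily become IL-17 producers in five days. Curdlan-activated dendritic cells could also expand a few contaminating memory cells, which would plausibly make both cytokines. That would matter if we were claiming differentiation from naive precursors, but a cell's ancestry does not affect its usefulness for comparing gates.

Could the signal be an artefact? Curdlan is particulate, and it or the dendritic cells that ingest it might contribute background in two channels. Yet debris would be unlikely to form a clear population among viable lymphocytes, and autofluorescence would persist in the fluorescence-minus-one stains. PMA and ionomycin kill some cells, as can prolonged brefeldin A, and dead cells bind antibody nonspecifically, but staining for viability before fixation lets us exclude them. PMA also lowers surface CD4 and draws out more cytokine than a physiological stimulus would. Dim CD4 could make sites place their gates differently, although with identical aliquots that is just the sort of disagreement we want to measure.

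Fixation can alter epitopes and scatter, while freezing can cause uneven losses. Our pilot aliquots have already been through both, and the population remains clear in every donor, with close agreement between replicates. Differences in frequency between donors do no harm, since sites will be compared within each batch.

We can conclude with reasonable confidence that the preparation is fit for harmonisation, while leaving the origin of the double-positive cells open. We should make the batches as planned, with the existing controls, and distribute the aliquots.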